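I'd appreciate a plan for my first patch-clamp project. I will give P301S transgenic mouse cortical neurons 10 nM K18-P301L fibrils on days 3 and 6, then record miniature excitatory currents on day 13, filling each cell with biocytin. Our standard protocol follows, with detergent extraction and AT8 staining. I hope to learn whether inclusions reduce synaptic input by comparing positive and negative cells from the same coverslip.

The most important change is to record from unseeded P301S cultures as well. In your system, few neurons form somatic inclusions, yet diffuse and punctate AT8 appears throughout the culture. Extraction removes it and leaves the inclusions. Your negative cells may therefore be affected, making a real deficit look small. Other labs' results are mixed, so verify both staining and function in your hands.

1. Before patching, prepare replicate seeded and unseeded coverslips. Fix one set in 4% paraformaldehyde with no detergent, permeabilising only afterwards. Extract a sister set. Stain both for AT8 and a neuronal marker.
2. Confirm insoluble inclusions in the seeded, extracted set. Image somata and neurites at the same sensitive settings throughout, allowing for faint axonal AT8 in unseeded cells.
3. With the slides coded, measure AT8 in neurons without inclusions. If seeding raises the unextracted signal by more than the replicates vary, drop extraction for your recorded cells.
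4. In that case, try three categories, assigned without seeing the currents: inclusion-bearing, diffuse or punctate only, and within baseline. Put the initial cutoff at the 95th to 99th percentile of identically processed, unseeded P301S neurons. This is a starting scheme that still needs validation.
5. If AT8 is equally high or low in both conditions, identify only inclusions, by MC1, pFTAA or extraction. Neighbours could still be functionally altered.
6. Patch seeded and unseeded neurons from both P301S and non-transgenic cultures, interleaving the conditions.

The diffuse signal might be early pathology, or phosphorylation secondary to stress or altered activity. The pilot won't distinguish these, and the signal isn't established as harmful. A comparison with unseeded cultures also cannot show that an inclusion acts on its own cell.

Keep your same-coverslip controls if their staining and currents match unseeded P301S neurons. If they don't, or too few qualify, report your results against the unseeded cultures.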